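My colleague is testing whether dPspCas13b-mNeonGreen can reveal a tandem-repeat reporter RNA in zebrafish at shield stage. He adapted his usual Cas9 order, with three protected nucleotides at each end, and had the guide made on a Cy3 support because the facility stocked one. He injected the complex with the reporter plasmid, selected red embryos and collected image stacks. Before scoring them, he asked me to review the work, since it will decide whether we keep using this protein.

Blank nuclei in these stacks could lead him to reject a perfectly usable protein. A Cy3 support puts the dye at the 3′ end, which in a PspCas13b guide is the direct repeat. That placement can wipe out labeling even where a plain guide would work, possibly because the protein no longer recognizes the repeat properly. Red embryos establish only that the injection succeeded.

I recommend remaking the guide on an ordinary support, adding Cy3 as the final phosphoramidite, deprotecting mildly and purifying by HPLC. The dye then sits on the 5′ spacer end, where it improves signal-to-noise by itself. He can keep 2′-O-methyl phosphorothioate on the first three spacer nucleotides, but should leave the repeat entirely native. Protection there is not proven harmful, but it is unnecessary through gastrulation.

He should inject about 1 nL containing 5.6 µM protein, 8.4 µM guide and 50 ng/µL plasmid. Since the repeat-end evidence is limited, he can include his original guide beside unmodified and non-targeting controls, then score green nuclear puncta and verify them by single-molecule FISH.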